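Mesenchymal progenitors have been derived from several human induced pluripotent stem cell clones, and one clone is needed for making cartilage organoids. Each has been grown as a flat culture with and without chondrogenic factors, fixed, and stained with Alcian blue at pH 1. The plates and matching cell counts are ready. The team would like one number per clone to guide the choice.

First locate the blue, using brightfield with phase contrast, and count only stain outside cells.

This follows because total dye is T = C + M, where C is cellular stain and M is deposited matrix. Cartilage needs M, yet C alone can give an equally large T. Dividing by cell number retains both terms. Subtracting controls leaves ΔC + ΔM, since induction can raise either.

So observe M directly: score = fraction of induced fields with extracellular blue − the corresponding control fraction. This score is unvalidated, so check the chosen clone's organoids for type II collagen.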